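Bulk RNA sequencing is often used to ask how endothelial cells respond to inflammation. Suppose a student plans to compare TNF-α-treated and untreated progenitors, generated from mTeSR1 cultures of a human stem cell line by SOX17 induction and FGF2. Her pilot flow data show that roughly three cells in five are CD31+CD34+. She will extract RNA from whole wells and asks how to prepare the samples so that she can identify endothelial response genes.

Sample preparation should begin several passages before induction, with a switch to albumin-free E8. Otherwise, much of the RNA will come from incompletely converted or unrelated cells, and additional replicates cannot remove their contribution. Growing the stem cells in E8 for about three passages can shrink that fraction from roughly four in ten to one in ten, which raising FGF2 will not achieve. Because this benefit is known from just one line, she should first convert E8 and mTeSR1 cultures identically, score CD31/CD34 together, and sequence material from the purer condition.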